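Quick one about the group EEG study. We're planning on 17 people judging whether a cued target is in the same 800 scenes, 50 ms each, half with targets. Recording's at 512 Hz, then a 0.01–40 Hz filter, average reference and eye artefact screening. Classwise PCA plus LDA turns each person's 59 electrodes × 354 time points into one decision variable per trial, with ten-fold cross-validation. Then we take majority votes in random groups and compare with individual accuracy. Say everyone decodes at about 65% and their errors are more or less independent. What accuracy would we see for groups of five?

I need the chance that at least three of five people's decoders are right, each with probability 0.65. Exactly three are right about 33.6% of the time, exactly four 31.2%, and all five 11.6%, which adds up to about 76.5%. With five voters there are no ties, and with half the scenes containing targets, chance is 50%.

My first hesitation is that everyone sees the same scenes, so a hard scene could fool several decoders together. Strongly correlated errors would pull the group back towards 65%. But I'm taking the errors as roughly independent, which is plausible when single-trial EEG is dominated by each person's own noise. A small residual correlation would cost only a point or two.

I also wonder whether the gain just reflects having 295 electrodes instead of 59. Here, though, each classifier still sees only one person's 59 channels, and only the votes are pooled. Extra electrodes on one head would mostly resample the same signal and noise, whereas other heads supply independent errors. The benefit does come from having more independent evidence, but that is how voting works, and it doesn't alter the predicted accuracy or require any special interaction between brains.

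So I'd expect groups of five to reach about 76–77%, some 11 or 12 percentage points above the individual decoders, provided the votes are the held-out predictions matched by scene.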